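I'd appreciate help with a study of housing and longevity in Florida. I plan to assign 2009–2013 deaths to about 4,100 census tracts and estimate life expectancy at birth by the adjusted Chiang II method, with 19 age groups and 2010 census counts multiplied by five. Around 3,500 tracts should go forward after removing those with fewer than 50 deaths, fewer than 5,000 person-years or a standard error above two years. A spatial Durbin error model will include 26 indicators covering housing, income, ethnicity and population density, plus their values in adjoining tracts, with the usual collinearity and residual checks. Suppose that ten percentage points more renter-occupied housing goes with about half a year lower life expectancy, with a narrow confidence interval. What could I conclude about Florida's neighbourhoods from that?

Each processing step could do something besides its intended job, so it helps to have a scale. Half a year of life expectancy corresponds to roughly a 4–5% difference in mortality at all ages. An artefact would need to produce that much per ten points of renting, after adjustment.

The precision filter also selects places, removing about 15% of tracts, especially nearly empty ones and small or young ones such as campuses and bases. Selecting on size or age structure mainly changes which places are described. Death counts and standard errors do depend partly on mortality, but creating this slope would require strongly selective losses, such as many long-lived rental tracts. With 85% retained, and a typical tract accumulating roughly 200 deaths, modest distortion is much likelier.

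Multiplying the census by five also carries forward undercounting and ignores growth. Renters are missed more often than owners, which inflates their apparent death rates. However, a gap of roughly two percent in coverage becomes only 0.2% per ten points of renting, or about 0.02 years. Growth between the census and the mid-2011 centre of the death window would matter in a few booming tracts, but is unlikely to supply the statewide gradient.

Assigning deaths by last address also records where people move when ill. Frail people may sell up and enter rented or assisted housing, and nursing homes concentrate deaths locally. This could contribute to the slope, so a check excluding tracts with large institutional populations is useful. It mainly bears on why the residents of these areas have higher mortality.

The supportable conclusion is that, among the roughly 3,500 analysed tracts in 2009–2013, those with ten percentage points more rented housing had about half a year lower period life expectancy, holding the other local and adjoining indicators equal. Rental share is thus a useful marker of higher-mortality neighbourhoods. The result does not show that individual renters die sooner or that raising ownership would lengthen lives, and it should not be extended to the excluded tracts.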